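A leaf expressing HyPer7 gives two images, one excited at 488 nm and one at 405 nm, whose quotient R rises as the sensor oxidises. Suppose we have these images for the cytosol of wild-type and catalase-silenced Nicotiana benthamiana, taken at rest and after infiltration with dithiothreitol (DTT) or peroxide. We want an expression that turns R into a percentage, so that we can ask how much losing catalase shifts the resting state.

The usual approach treats each group's DTT ratio as fully reduced sensor, but living tissue need not respond that way. Where redox balance is altered, DTT can oxidise HyPer7, probably by provoking peroxide production.

Let f be the oxidised fraction. Each channel sums light from reduced and oxidised molecules, whose ratios are Rmin and Rmax. If k is the oxidised form's 405 nm brightness divided by the reduced form's, then

R = [(1 − f)Rmin + kfRmax]/[(1 − f) + kf].

Rearranging gives

(R − Rmin)/(Rmax − Rmin) = kf/(1 − f + kf).

Call this quantity x. We report 100x as an operational index. Recovering f requires k and complete endpoints, and neither quantity is a peroxide concentration.

Now suppose DTT leaves the sensor at position d on this scale. Using it as zero gives

x′ = (x − d)/(1 − d).

If x is 0.3 and d is 0.2, we report about 13% instead of 30%. If DTT raises the ratio, d exceeds x and the answer turns negative. Groups with identical x but different d thus appear different. Since resting ratios cannot reveal d, the procedure must test it.

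1. Compare 10 mM DTT with mock at three minutes in every group, rejecting it unless the ratio falls.
2. Separately, co-express cytosolic ascorbate peroxidase and verify its effect against an enzyme-free control. Do not add DTT, which can raise the ratio again.
3. Set Rmin from the single treatment giving the largest reproducible decrease.
4. Set Rmax with 10 mM peroxide at three minutes, without added peroxidase, confirming saturation over 0.1–10 mM.
5. If a group lacks a valid minimum, use wild-type endpoints for all, matching sensor, leaf stage and settings, and label the scale wild-type-referenced. If maxima differ, report ratios relative to wild-type mock.
6. Calculate 100x. Confirm that resting means lie between the endpoints and that differences also appear in raw ratios.

The reversal is known from salicylic-acid-depleted and peroxidase-overexpressing leaves of one species. Step 1 tells you whether catalase silencing shares it.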